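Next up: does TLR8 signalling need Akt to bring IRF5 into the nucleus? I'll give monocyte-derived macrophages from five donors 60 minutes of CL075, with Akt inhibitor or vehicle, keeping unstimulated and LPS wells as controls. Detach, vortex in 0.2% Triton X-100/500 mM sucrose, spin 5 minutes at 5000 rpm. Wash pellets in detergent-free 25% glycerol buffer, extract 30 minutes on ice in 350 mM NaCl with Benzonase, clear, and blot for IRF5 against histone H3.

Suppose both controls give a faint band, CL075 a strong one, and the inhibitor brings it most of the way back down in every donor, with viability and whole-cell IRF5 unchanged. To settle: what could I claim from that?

The band measures IRF5 that stays with a detergent-resistant pellet through a wash and is then released by salt and nuclease. That should mainly be nuclear protein, but cytoplasmic carryover could contribute, since resting macrophages hold plenty of IRF5 outside the nucleus. If no nuclear accumulation occurred, carryover should give similar bands in every lane, and the faint controls show that this background is small. To mimic the result, CL075 would have to make cytoplasmic IRF5 pellet selectively. Endosomal recruitment is a candidate, but Triton largely dissolves those membranes, and any remaining complexes would have to sediment at low speed, survive washing and then dissolve during extraction. That is unlikely to explain a strong band. Probing for GAPDH would document ordinary carryover.

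Uneven nuclear recovery could also imitate inhibition. Salt at 350 mM releases little core histone by itself, so the H3 signal relies on Benzonase digestion, which is slower in cold, salty buffer. However, all samples share those conditions, and variable digestion is unlikely to track treatment in five donors. Comparable H3 bands would support this, while unchanged viability and total IRF5 argue against cell loss or degradation.

The more substantial limit is inhibitor specificity. If Akt played no part, a compound that hit another kinase in the pathway, or disturbed endosomal function, could give the same blot. That is less likely with a selective inhibitor at a concentration just sufficient to suppress Akt substrate phosphorylation, and a chemically unrelated inhibitor would largely settle it.

The supported claim is that Akt inhibition substantially reduces CL075-induced nuclear accumulation of IRF5 at 60 minutes in human macrophages, without reducing total IRF5 or viability. As CL075 acts mainly through TLR8 in these cells, this is good pharmacological evidence that Akt activity is needed for the full response. It does not establish direct phosphorylation of IRF5 by Akt, or distinguish import from nuclear retention.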